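Optical coherence tomography is used to find breaks in the plate that supports the optic nerve. Conventional scanners detect one polarization of light, and nearby collagen can change the polarization enough to make sound tissue look dark. The false break persists through successive slices, but fills in with imaging that is independent of polarization.

Now consider counting dairy herds given antimicrobials in feed. Mill invoices and interviews with producers can name exactly the same herds, while both overlook those supplied directly by veterinarians. It takes veterinary records to find them. In both fields, consistent evidence is corrected only by a source that cannot make the same mistake.

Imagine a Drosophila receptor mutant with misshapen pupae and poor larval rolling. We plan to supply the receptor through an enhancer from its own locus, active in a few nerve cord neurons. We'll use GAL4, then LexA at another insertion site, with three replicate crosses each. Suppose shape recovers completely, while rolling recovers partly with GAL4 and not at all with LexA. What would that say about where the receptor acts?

Every cross contains one unchanged ingredient, and replication cannot expose an error that comes along with it. Our replicates correspond to the successive slices, and our two activators to the invoices and interviews. All use the same enhancer. Should it inhibit rolling, we would understate rescue throughout, and grow confident that other neurons are required.

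Fly genetics supplies what the analogies cannot: a gene's own enhancer fragment can impair a behavior even in nonmutants, enough to conceal an entire rescue, while sparing shape. It might soak up scarce transcription factors, but that is untested, and the evidence covers one fragment.

So the result would leave the site of action for rolling unresolved. Assay each driver without its effector in receptor-normal larvae, matching copy number and background. If both roll worse than driverless controls, suspect the fragment. Remove it from the genotype and use an unrelated driver, harmless alone, with verified overlap. Full rescue with that driver, together with a knockdown that reproduces the defect, would support action in its cells.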